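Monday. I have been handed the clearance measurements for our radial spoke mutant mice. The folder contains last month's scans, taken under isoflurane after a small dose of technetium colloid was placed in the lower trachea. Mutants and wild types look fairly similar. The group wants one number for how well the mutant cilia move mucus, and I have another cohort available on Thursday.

I should scan Thursday's mice immediately after euthanasia. Quiet breathing alone can give a mouse with motionless cilia around 80% of normal clearance, so last month's similarity tells me little.

Could I rescue those scans by subtracting an immotile strain's live rate? No, because airflow takes over when cilia fail and adds little when they work. I would be stripping real ciliary transport from my wild types.

So I need a ketamine/xylazine overdose, confirmed death, intact airways and the same minimal delay for everyone. Each body stays flat at 37°C. After placing alignment markers, I'll slowly deliver 150 nL of colloid, about 10 µCi, near the bifurcation. The camera starts within 30 seconds and runs for 15 minutes, with the stomach excluded. I'll fit the early slope of percent cleared, probably over five minutes, and report 100 × mutant slope/wild-type slope.

Not every lab sees the same behavior, so I'll test ours. Known immotile mice should give flat curves after death, while wild types should manage roughly 8–11% per minute. If wild types lag, I'll look for cooling, delay or cannula damage.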